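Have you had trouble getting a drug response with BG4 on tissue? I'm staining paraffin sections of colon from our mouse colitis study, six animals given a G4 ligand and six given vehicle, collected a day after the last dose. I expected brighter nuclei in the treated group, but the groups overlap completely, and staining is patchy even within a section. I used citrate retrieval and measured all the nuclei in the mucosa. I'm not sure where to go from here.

BG4 is difficult in paraffin sections, and my best bet is that technical variation is hiding any response. I'd consider three causes, in this order.

- Uneven fixation or retrieval would explain the patchiness, and heating can unfold G4s, erasing the difference you want to measure. On adjacent sections, compare citrate pH 6 with Tris-EDTA pH 9 for 10 and 20 minutes at 95 °C. Use fresh xylene, cool slowly and never let sections dry.
- A day may be too late, because stabilization can fade as the ligand clears. Try collecting two to four hours after dosing, and save colon for drug measurement by LC-MS.
- Pooling mucosal nuclei mixes cycling crypt cells, surface epithelium and infiltrate. BG4 signal rises in S phase, so a drug that eases colitis could lower the average by reducing regeneration. Co-stain for E-cadherin and Ki67, and compare matched compartments in intact crypts.

Start with your existing images. Patches that follow tissue edges or cut across cell types suggest processing, while a consistent gradient along crypts suggests biology. Rescore blind, excluding ulcers and folds, with one value per mouse for each compartment.

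Next, make pellets of cultured cells treated with vehicle, your ligand or pyridostatin (10 µM for 24 hours), and embed them like the colon. Stain them alongside matching coverslips, including DNase and no-BG4 controls. If the increase appears only on coverslips, processing is responsible. If it survives embedding, look to timing and tissue exposure. If only pyridostatin works, question your ligand's engagement. Should your anti-FLAG be a mouse antibody, switch to rabbit, since anti-mouse secondaries detect the abundant IgG in inflamed colon.

If paraffin remains unreliable, use lightly fixed frozen sections or freshly isolated crypts from a small pilot, with three mice per group at each of two collection times. The overlap you have now doesn't show that the drug missed its target.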